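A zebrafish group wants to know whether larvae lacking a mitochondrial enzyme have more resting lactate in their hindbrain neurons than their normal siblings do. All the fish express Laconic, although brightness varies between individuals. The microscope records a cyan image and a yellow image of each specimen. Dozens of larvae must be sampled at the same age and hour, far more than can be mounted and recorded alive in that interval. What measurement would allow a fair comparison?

Start with what the two images contain. At lactate concentration L, a simple binding model gives the occupied fraction of sensor as f = L/(K + L), where K is the dissociation constant. Occupied Laconic transfers less energy, so increasing f brightens the donor and dims the acceptor.

After background removal, both signals scale with the amount of sensor. Their quotient, R = YFP/CFP, cancels that amount. Over a modest range, R ≈ a − bf, with b positive.

Now consider fixation. It seems that washing out lactate and crosslinking the protein should make b zero. Yet in adult fly brains, differences persist after brief cold fixation, possibly because the sensor's conformation is retained. Write the fixed ratio as R′ ≈ a′ − b′f, where f is the occupancy just before fixation. If identical handling gives both genotypes the same constants, then

R′(mutant) − R′(control) ≈ −b′[f(mutant) − f(control)].

Provided b′ is positive, the sign reveals which group had more lactate, and live imaging is unnecessary. Thus the raised ratio in fly γ lobes after Ldh knockdown means less lactate, suggesting that Ldh maintains their resting pool. Because a′ and b′ are unknown, concentrations cannot be recovered.

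The procedure follows from these conditions.

1. Establish that b′ is positive in fish, since the sparse evidence covers only fly mushroom bodies. Expose fresh brains to 40 mM lactate or PBS alone, then process as below. Require a lower ratio with lactate, and set sample size from the shift and scatter.
2. Limit changes in f by dissecting euthanized larvae in PBS with short, matched delays.
3. Keep the constants equal by using ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes, then rinsing and mounting identically.
4. Excite near 458 nm, collect both emissions and remove background by linear unmixing.
5. Compare one hindbrain ratio per fish. Lower mutant values indicate more lactate.
6. Test the assumption of equal constants in a region where the enzyme is scarce, which should not shift. Repeat with Pyronic in separate fish, where an opposite shift would argue against a common artifact.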